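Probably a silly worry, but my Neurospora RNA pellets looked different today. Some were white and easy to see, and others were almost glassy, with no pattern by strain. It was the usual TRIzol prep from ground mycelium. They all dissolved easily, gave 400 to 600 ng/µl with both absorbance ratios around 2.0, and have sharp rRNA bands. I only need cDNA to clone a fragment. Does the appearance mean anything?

It means nothing that matters here, and your RNA is fine to use. Pellets from TRIzol preps routinely range from white to nearly transparent. The look depends on how tightly the pellet packs, how far it has dried and whether traces of salt or polysaccharide came down with it. They often turn from white to glassy as the ethanol evaporates, so a few minutes' difference between tubes is enough.

The things that would matter are a pellet that won't dissolve, a low 260/230 ratio or smeared rRNA, and you have none of them. There is no need to clean up or repeat the preps.

For the cloning, I would carry on like this:

- Use about 1 µg of RNA, roughly 2 µl of your prep, in a 20 µl reverse transcription. Oligo(dT) is a good default, while random hexamers or a gene-specific primer are better if the fragment lies far from the 3' end of a long transcript.
- Treat with DNase first and include a no-RT control, since TRIzol preps usually carry a little genomic DNA. If your primers flank an intron, size will also distinguish the two products.
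- Put 1 to 2 µl of the cDNA into a 50 µl PCR with a proofreading polymerase and run about 30 cycles.

Keep the remaining RNA at minus 80 °C. In future preps, spin the tubes with their hinges facing outward, so you know where a glassy pellet is sitting when you take off the wash.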